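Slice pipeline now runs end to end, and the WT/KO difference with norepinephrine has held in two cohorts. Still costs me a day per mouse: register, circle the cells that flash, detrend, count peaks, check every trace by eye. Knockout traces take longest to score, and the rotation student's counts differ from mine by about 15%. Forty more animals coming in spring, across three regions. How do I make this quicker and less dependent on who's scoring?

I'd replace hand circling and peak counting with automatic, activity-independent ROIs and one continuous measure, the mean ΔF/F in a fixed window after norepinephrine arrives. Circling cells that flash drops the silent ones, which probably understates your knockout effect. Counting peaks forces a judgment on every small wobble, which is probably why knockouts take longest and where most of that 15% comes from. If yours are IP3R2 knockouts, most astrocytes in the ventral tegmental area (VTA) may still give a low, sustained rise without separable peaks, so compare response size and shape.

Segment cells on a structural channel, such as tdTomato, if you have one. Otherwise, use the averaged baseline image. Cellpose is a good starting point, and you can fine-tune it on a few corrected images from each region and genotype. If resting cells are too dim, use a fixed grid of roughly 10 µm squares over the tissue and report responding area alongside mean ΔF/F.

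Take F0 from a minute or two before the drug, and choose the response window from your existing cohorts. Fit any bleaching correction to the baseline only, since detrending the whole trace can remove a sustained response. For percent responders, start with a threshold of three baseline standard deviations sustained for two to three seconds, and check the false positive rate on separate drug-free data. Keep this measure secondary, since it counts weak and strong responses equally. AQuA2 is the better choice if local or spreading events are the actual question, though it takes more tuning.

Run everything as an overnight batch that produces one quality control page per slice, showing the ROI overlay, motion trace and a heatmap of all cells. Review those blind to genotype, with written exclusion rules, and inspect individual traces only when flagged, plus a random 5%. That should bring hands-on time to under an hour per mouse.

Before spring, tune on one existing cohort and test on the other. Have the student run the same files independently, and confirm that you agree and the genotype difference holds. Pilot each new region, since brightness and kinetics may differ, then freeze the settings. If one is the VTA, norepinephrine responses there range from strong to undetectable between labs, so confirm that your wild types respond before interpreting knockouts. Analyze per-mouse averages for each region, or use a mixed model with slices nested within mice.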